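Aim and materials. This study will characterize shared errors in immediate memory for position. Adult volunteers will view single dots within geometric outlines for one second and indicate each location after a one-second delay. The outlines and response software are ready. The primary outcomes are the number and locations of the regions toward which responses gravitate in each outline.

Planned analysis. We will estimate the entire density through serial reproduction, because fixed prototypes, whether at quadrant centers or corners, impose a count that may be too small. For each outline, 500 uniformly seeded chains will pass responses between participants for 20 iterations, extended if the distribution has not stabilized. Final positions will receive Gaussian smoothing at 0.025 of image size. We anticipate graded structure near boundaries and vertices, and will describe each region's position, strength and elongation. Counts will be reported at several bandwidths and as specific to one-second viewing.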